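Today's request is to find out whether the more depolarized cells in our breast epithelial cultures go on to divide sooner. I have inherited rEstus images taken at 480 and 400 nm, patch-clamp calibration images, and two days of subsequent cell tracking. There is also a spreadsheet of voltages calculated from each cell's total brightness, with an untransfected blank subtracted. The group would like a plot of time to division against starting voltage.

I should recalculate the voltages from membrane pixels before plotting anything against division time. Total brightness includes any sensor held in organelles, which can light up at 400 nm even when the interior looks black at 480 nm. That pulls the ratio down and mimics depolarization. The blank never contained sensor, so it left this contribution untouched.

My worry is that the internal pool varies. If it changes through the cell cycle, I could find a convincing relationship that has nothing to do with voltage. If it varies randomly, it could blur a real one.

I will follow each cell's bright 480 nm border with a narrow selection, erase sections touching internal 400 nm spots, and divide background-corrected F480 by F400 over exactly those pixels. The patched cells need the same treatment before I refit their sigmoid and read voltages from it, setting aside ratios near its plateaus.

I know of only qualitative support for this, from HEK293T cells, so I will inspect both channels in ours, starting with the spreadsheet's most positive entries. Then I can join the new voltages to the tracks.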